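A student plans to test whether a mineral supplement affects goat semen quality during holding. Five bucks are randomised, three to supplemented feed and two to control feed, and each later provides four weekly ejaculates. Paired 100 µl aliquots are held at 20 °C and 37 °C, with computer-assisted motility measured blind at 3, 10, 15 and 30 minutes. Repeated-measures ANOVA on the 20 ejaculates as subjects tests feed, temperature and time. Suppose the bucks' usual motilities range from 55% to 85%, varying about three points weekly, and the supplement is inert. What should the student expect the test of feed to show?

Repeated-measures ANOVA uses different error terms for different questions. Temperature and time are compared within each ejaculate, so a buck's usual motility cancels out. Ignoring which buck gave the sample would distort those tests mainly if bucks differed in their response to holding. Feed, however, is tested against variation between subjects, which are assumed independent. Feed was assigned to bucks, so there are five independent units, although the analysis counts twenty.

Here that matters greatly. Usual motilities spanning 55% to 85% imply a standard deviation between bucks of roughly 11 points, against only three from week to week. Each buck's four ejaculates are therefore near copies. Splitting five such animals into groups of three and two will readily produce a ten-point difference by chance. The ANOVA judges that difference using a standard error less than half its proper size, and with 18 error degrees of freedom when only three are justified.

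The student should therefore expect a false significant feed effect far more often than the nominal 5%, at a rough estimate 40% to 50% of the time. It could favour either diet, depending on where the better bucks landed. Blind measurement does not prevent this.

Feed should be tested on the five buck means, or in a mixed model with buck as a random effect. That test will usually be nonsignificant, and detecting a modest real benefit would require more bucks, ideally with pretreatment baselines.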